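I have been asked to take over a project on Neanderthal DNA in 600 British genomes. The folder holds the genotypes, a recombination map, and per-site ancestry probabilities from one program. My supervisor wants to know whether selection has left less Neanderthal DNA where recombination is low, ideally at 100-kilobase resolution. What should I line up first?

I need a second program's map of these same people. For Europeans, Neanderthal maps match well beyond several megabases but poorly at tens to hundreds of kilobases, right where my supervisor wants an answer. I will build both maps with and without a probability cutoff, split them into scales with Haar wavelets, and correlate them with each other and with recombination at every scale. Where they match and tell the same recombination story, I can proceed. If 100 kilobases fails, I will start by trying a claim limited to the scales that pass.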